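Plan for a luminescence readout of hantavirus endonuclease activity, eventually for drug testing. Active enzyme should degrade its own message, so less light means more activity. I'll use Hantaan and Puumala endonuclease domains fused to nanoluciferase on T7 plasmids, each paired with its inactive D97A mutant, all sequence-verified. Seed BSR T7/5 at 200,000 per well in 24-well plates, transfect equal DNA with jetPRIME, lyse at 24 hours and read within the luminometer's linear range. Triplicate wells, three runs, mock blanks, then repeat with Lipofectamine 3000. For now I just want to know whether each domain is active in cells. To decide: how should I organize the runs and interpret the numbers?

Put each wild type beside its own D97A mutant on every plate, subtract mock blanks, average the triplicates and calculate one mutant-to-wild-type ratio per run. Report the geometric mean and spread of the three runs separately for each reagent. A ratio consistently well above one means that the domain is active in cells.

The matched mutant shares the promoter, reporter and transfection conditions, so the difference points to catalysis. The enzyme might also dim the signal by cutting host RNA and harming cells, but any such loss that D97A abolishes still reflects endonuclease activity and gives the same answer. Agreement between reagents makes a delivery quirk unlikely.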